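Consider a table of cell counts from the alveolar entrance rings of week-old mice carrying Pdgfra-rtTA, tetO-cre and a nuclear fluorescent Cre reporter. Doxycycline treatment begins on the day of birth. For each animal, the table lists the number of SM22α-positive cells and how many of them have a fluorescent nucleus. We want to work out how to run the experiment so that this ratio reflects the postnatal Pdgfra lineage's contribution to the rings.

A lineage cell fluoresces only after doxycycline induces recombination. Therefore, ignoring background, observed contribution equals true contribution multiplied by the fraction of lineage cells labeled. That fraction depends on drug reaching the pup. Maternal dosing reaches newborns through milk, which probably supplies too little, shrinking the ratio. It follows that we should bypass milk: inject each pup intraperitoneally with 100 mg/kg at P0, then maintain the dam on 625 mg/kg doxycycline chow until P7. Because the milk explanation is presumed, verify coverage by counting reporter-positive cells among PDGFRα-positive cells.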